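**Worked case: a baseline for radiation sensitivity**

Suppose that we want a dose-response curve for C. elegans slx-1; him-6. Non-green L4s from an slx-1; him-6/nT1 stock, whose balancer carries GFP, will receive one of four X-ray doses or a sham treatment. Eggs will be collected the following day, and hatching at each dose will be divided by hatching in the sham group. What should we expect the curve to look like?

The design treats the untreated value as a property of the genotype, although every group is obtained by a single procedure. A procedure common to all groups can shift them all without producing any visible inconsistency. Normalising may seem to take care of this, but it cannot help if the baseline has been pushed to the bottom of the scale.

Here the common procedure is descent from nT1-balanced parents. Its effect cannot be deduced from the worms' own chromosomes, and has to be known: these homozygotes give no viable progeny even without irradiation. We should expect zero at every dose, and so no curve. We might then abandon a feasible experiment, believing the genotype to be completely lethal.

In fact, the apparent viability of this double mutant depends on how its parents were balanced. When him-6 is kept homozygous and slx-1 is held over hT2, about 15–20% of the homozygotes' eggs hatch. The difference is unexplained and direct comparisons are few, but propagation and a second allele support the higher figure.

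Build slx-1/hT2; him-6 from mutations outcrossed at least four times. Irradiate only non-green L4s from green mothers, because viability fluctuates in later generations. Run the sham group first to confirm a usable baseline, and plan egg numbers around only one in five or six hatching before any dose is given.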